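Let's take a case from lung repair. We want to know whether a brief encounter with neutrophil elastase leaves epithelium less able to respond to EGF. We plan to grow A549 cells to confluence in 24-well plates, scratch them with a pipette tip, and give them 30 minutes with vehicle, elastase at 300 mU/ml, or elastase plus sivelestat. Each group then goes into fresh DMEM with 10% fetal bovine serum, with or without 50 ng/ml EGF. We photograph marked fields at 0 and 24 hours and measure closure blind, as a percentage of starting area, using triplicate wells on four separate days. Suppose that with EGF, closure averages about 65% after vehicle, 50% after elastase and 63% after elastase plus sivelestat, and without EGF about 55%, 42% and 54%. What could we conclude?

The natural reading is that elastase slows closure through its enzymatic activity but leaves the response to EGF largely intact. Closure falls by 13 to 15 percentage points with or without EGF, and sivelestat restores nearly all of it.

We might wonder whether growth factors in 10% serum already drive the cells so hard that added EGF has nothing left to do, which would hide any loss of responsiveness. For that to be so, our vehicle wells would have to be nearly closed or indifferent to EGF. Instead, EGF lifts them from 55% to 65%, with a third of the wound still open, so we have a response that elastase could have removed.

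We can therefore compare the gains from EGF: 10 points after vehicle, 8 after elastase and 9 with sivelestat, each a little under a fifth of its own baseline. A two-point difference is small beside ordinary scratch assay variation. Provided the pattern is consistent across our four days, we conclude that brief exposure to active elastase impairs closure generally, while the cells still respond to this dose of EGF about as well as before.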